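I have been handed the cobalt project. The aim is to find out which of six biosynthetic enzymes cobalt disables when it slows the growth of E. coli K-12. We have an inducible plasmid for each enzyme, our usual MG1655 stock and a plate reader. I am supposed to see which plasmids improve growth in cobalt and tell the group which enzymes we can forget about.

Most people would run MG1655 and discard the negatives. Yet in yeast, extra ferredoxin gives copper protection in Hap1-defective BY4741 and none detectable in W303, where weakening it still causes sensitivity. Whether that reflects frailer mitochondria or a shifted assay range, one host would miss the target. Bacteria may or may not behave similarly, so I'll compare each plasmid with empty vector in two backgrounds, antioxidant defenses intact, at moderately inhibitory cobalt. I'll also test partially disabled alleles in MG1655 at a barely inhibitory dose. Until then, all six enzymes stay.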